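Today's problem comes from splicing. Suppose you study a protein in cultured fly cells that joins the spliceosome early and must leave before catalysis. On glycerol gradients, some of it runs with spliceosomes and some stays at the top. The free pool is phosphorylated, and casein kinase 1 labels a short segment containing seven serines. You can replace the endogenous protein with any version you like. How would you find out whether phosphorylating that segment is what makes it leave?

Most of you would turn all seven serines into alanines, and dissect further only if something broke. But those serines may also help the protein hold on. Replace them all and you may loosen it enough to drop off unaided after doing its job. Splicing looks normal, and you wrongly dismiss the kinase. A mutant lacking only the key sites can keep its grip and get stuck. So make partial mutants on the same day as the full one.

First, choose a core using conservation, mapped phosphates and the kinase's preferences. For casein kinase 1, look for serines three residues apart. Change that core to alanine. Add overlapping pairs within it, the core plus one neighbour, and a mutant of just the leftover serines to probe their role in binding. With no obvious core, take each half of the cluster and an overlapping middle piece. Finish with the full mutant and a glutamate version of the core.

Next, compare growth and gradients with the wild type and, if it lives, the knockout. Pursue whichever mutant stays most firmly on the spliceosome, however few changes it carries. A real block should raise the bound fraction and stall splicing, and overexpression may hinder wild-type cells. Glutamates should relieve this, although mimics sometimes fail. If effects are slight, add a mild mutation in an adjacent subunit that helps push the protein off.

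Finally, give partial and full mutants to purified kinase. If the full mutant takes up less phosphate yet works better, suspect a bypass. Ask whether it washes off at lower salt, or still leaves when you deplete the kinase.

The evidence for this reversal is limited to one protein, with looser binding only inferred. It is less likely far from a binding surface, and redundant sites may need the full mutant. Just never let a healthy full mutant close the question.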